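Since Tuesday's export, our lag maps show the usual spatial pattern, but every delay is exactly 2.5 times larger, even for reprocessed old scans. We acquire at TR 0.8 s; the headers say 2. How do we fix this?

The header TR is almost certainly the cause, since 2 divided by 0.8 is exactly 2.5. The software finds shifts in samples and converts them to seconds using the TR, so the pattern survives while every delay is inflated. Set the TR to 0.8 s and rerun.

Because old scans are affected too, look for a shared step that changed on Tuesday. Take one old scan and check its TR in the DICOM, the converted NIfTI and each intermediate file, using fslval yourfile.nii.gz pixdim4 for the NIfTIs. Where the 2 first appears tells you what to fix:

- If it appears on export or conversion, which is likeliest, a new script or template is probably writing a default. Correct that or restore the previous version.
- If it appears during preprocessing, a step is rebuilding the header or reading a hard-coded TR. Make it inherit the input's timing.
- If the DICOMs say 2, compare them with the scanner originals and check the export or anonymisation settings.

To repair existing files, run 3drefit -TR 0.8 yourfile.nii.gz on copies, since it edits in place. Check that the time units are seconds, the volume count is unchanged and any JSON sidecar has RepetitionTime set to 0.8, with all slice times below that. If you can't fix the export yet, most lag tools let you override the TR.

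Multiplying the existing delays by 0.4 is fine for a quick look, but rerun from the first affected step for final results. The wrong TR can also alter slice timing correction, the lag search window and filtering. For example, a requested band of 0.01 to 0.1 Hz would really have been 0.025 to 0.25 Hz.

Confirm the fix by matching one old scan to its map from before Tuesday, then redo everything processed since, including other analyses of those files. Finally, make the pipeline stop whenever the header TR disagrees with the protocol.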